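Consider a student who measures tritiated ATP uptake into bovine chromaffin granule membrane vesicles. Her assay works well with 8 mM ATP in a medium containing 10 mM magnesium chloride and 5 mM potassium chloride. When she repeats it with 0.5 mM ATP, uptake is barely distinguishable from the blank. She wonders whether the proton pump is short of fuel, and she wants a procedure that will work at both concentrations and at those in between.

ATP uptake by these vesicles passes through a maximum as chloride increases, and the position of that maximum rises almost linearly with ATP from 0.5 to 8 mM. The student's medium contains 25 mM chloride, most of it from the magnesium salt. This is close to the 10 to 20 mM favored at high ATP, but far above the roughly 5 mM favored at 1 mM. By lowering ATP alone, she has probably moved deep into chloride inhibition.

She should first fix a set of ATP concentrations, such as 0.5, 2, 4 and 8 mM, and sustain them with creatine phosphate and creatine kinase. Regeneration from phosphoenolpyruvate would introduce an inhibitor that is half effective near 20 µM.

She should then change to magnesium acetate and account for all remaining anions. Magnesium sulfate and phosphate buffer are unsuitable, because either anion cuts uptake in two at approximately 3 mM. Bromide acts like chloride, whereas acetate and gluconate are acceptable even at 100 mM.

Most importantly, every ATP concentration needs its own curve at 0, 2, 5, 10, 15, 20, 30, 50 and 100 mM chloride, corrected with matching concanamycin blanks. Fitting the maxima to optimal chloride = a + b × [ATP] supplies a recipe for any intermediate concentration. A saturation curve in her original medium would yield a Km valid only at 25 mM chloride.

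She can test her worry about the pump with oxonol V. High chloride typically leaves about 70% of this signal while abolishing uptake, and neither ammonium nor nigericin brings transport back. Reducing chloride is the cure. As a last control, chloride-free potassium acetate medium with nigericin should support substantial uptake.

Why the maximum moves remains uncertain. ATP may hinder chloride binding, but a role for free magnesium has not been ruled out. Her own curves should take precedence over these approximate values.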